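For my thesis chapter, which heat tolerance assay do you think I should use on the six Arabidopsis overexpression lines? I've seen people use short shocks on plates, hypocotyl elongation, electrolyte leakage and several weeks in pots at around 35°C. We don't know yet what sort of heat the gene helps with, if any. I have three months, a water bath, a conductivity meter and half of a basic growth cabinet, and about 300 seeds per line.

I'd use seedling survival after water bath shocks on plates. It takes about two weeks per run and tests several kinds of tolerance in little space.

Try three regimes on seedlings 5 to 7 days old. For basal tolerance, give 44 to 45°C for about 15 to 30 minutes. For acquired tolerance, give 37°C for an hour, two hours at 22°C, then 44 to 45°C for 90 to 180 minutes. For memory, extend that recovery to two days and shorten the shock. Submerge sealed plates with equal agar volumes, and score green new growth a week later.

Calibrate on wild type first, aiming for 20 to 30% survival so improvement can show. Put wild type on every plate, include hot1 if available, and treat plates as replicates. Twenty seeds per line, three regimes and three runs use 180 seeds, leaving enough for unheated controls and follow-up. Start bulking seed now, alongside wild type.

Confirm your best two or three lines by hypocotyl elongation, which picks up subtler differences. Electrolyte leakage is noisier and mainly worthwhile if you suspect membrane protection.

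Shocks can miss tolerance of prolonged heat, so if you can borrow a lit incubator, add five to seven days at 35°C on plates. I'd skip pots, which would tie up a shared cabinet and leave no simultaneous control. Potted plants also probably need at least 80% relative humidity to keep growing for weeks at 35°C, which a basic cabinet is unlikely to hold.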